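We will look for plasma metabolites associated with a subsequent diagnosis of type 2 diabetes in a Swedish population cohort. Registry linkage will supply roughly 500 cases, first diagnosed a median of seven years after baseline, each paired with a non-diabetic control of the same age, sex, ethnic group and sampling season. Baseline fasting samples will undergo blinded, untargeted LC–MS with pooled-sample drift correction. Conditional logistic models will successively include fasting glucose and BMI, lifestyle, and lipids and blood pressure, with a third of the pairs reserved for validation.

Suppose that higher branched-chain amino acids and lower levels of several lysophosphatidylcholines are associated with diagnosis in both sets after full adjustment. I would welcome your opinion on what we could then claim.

I start with what these molecules were experiencing when the blood was drawn. Registry diagnosis lags disease, so some future cases may already have been diabetic, with poor insulin action altering their amino acid and lipid turnover. Could those people create the whole signal? They would need to be numerous, or metabolically extreme, in ways that fasting glucose did not capture. With glucose measured and adjusted for, and a median of seven years to diagnosis, that seems unlikely. Some with isolated post-load hyperglycaemia could remain, but I would expect them to inflate the estimates modestly. Excluding pairs with baseline glucose of at least 7.0 mmol/L, and then those diagnosed within two or three years, would check this using existing data.

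Next I follow the molecules into the tube. While blood or plasma waits warm, enzymes keep converting phosphatidylcholine to lysophosphatidylcholine, whereas branched-chain amino acids are comparatively stable. Pooled-sample correction cannot undo changes that precede the run. To produce lower lysophosphatidylcholines in cases, though, control samples would need systematically longer waits or more thawing. Both groups were sampled in one cohort before anyone knew their outcomes, so handling should mostly add noise. I would confirm similar storage and thaw histories and run each pair together in random order, but nothing here suggests a bias large enough to explain the result.

I would therefore claim that higher branched-chain amino acids and lower levels of these lysophosphatidylcholines are associated with type 2 diabetes diagnosed years later, beyond the measured conventional risk factors, with internal replication. That assumes the metabolites were selected before the validation set was examined and their identities confirmed. They plausibly reflect early insulin resistance and altered lipid metabolism, so I would stop short of saying they cause diabetes or precede all metabolic disturbance. Claiming clinical usefulness would require improved prediction over an established risk model, ideally in another cohort.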